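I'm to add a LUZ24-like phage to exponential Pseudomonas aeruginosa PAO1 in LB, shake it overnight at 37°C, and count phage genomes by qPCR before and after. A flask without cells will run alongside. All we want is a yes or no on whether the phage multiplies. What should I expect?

This resembles receptor mutant selections that go wrong. When a medium leaves cells with little receptor, sensitive ones can survive and bury the mutants. With these phages, LB can fail where acetate minimal medium works, probably because growing LB cells carry about a tenth as much of the receptor, Psl. Labs' results are mixed, so anyone selecting mutants should check for clearing first.

My flask may well stay cloudy too. But a selection needs nearly every sensitive cell to die, whereas I only need some to release progeny, and these phages can multiply in LB despite killing poorly. I expect a yes. I'll use LB as planned, and compare the change in genome count with that in the cell-free flask.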